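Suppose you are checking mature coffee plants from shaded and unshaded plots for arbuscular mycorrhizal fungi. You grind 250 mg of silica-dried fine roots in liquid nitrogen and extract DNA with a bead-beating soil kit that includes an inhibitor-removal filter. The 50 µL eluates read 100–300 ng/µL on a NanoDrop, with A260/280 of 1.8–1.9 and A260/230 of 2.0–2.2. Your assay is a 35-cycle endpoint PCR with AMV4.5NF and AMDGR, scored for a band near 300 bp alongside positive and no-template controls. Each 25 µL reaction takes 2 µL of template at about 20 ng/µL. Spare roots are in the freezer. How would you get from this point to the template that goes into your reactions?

The eluates contain 100 to 300 ng/µL and you want about 20, so they need diluting five- to fifteenfold. Putting 2 µL into a 25 µL reaction dilutes them another 12.5-fold. Anything carried through the extraction will end up roughly 60 to 190 times weaker than it is now.

That matters because mature coffee roots contain phenolics and polysaccharides that can inhibit polymerase. However, the kit has already removed inhibitors, and both absorbance ratios look clean. Those ratios cannot exclude every inhibitor, but together with this much dilution they give little reason for another purification, which would cost DNA and add handling.

Could dilution lose the fungus instead? Each reaction receives about 40 ng, mostly from the plant. If only a thousandth were mycorrhizal, that would be 40 pg, or a few hundred fungal genomes, each with several ribosomal gene copies. Thirty-five cycles should comfortably turn that into a visible band. Only very sparse colonisation would approach the limit.

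The NanoDrop also counts RNA and may overstate the DNA. Even a threefold overestimate leaves more than 10 ng per reaction, which is adequate for a presence-or-absence test, so more exact measurement is unlikely to change a call. Some shearing from bead beating is similarly harmless when the target is only about 300 bp. Nothing here calls for extracting the spare roots.

I would simply dilute an aliquot of each eluate to about 20 ng/µL in nuclease-free water and use 2 µL directly. For example, 5 µL of a 200 ng/µL eluate takes 45 µL of water. If a sample gives no band, repeat it with a little positive-control DNA added before scoring it negative, since a control in a separate tube cannot reveal inhibition in that extract. This keeps any difference in root chemistry between shaded and unshaded plots from passing as absence of fungi. I am quite confident that dilution alone will give you usable template.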